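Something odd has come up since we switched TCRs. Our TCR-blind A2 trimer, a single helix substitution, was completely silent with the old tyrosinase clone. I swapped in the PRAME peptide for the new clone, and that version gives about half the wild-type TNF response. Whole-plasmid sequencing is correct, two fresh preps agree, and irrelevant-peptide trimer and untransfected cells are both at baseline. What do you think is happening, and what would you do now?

My best bet is that the substitution was only blind to the old TCR. Receptors depend on different helix residues, so a contact essential to the tyrosinase clone may be partly dispensable for the PRAME clone. The new peptide may also change how that residue sits. Because trimers present at very high density, half the TNF response could still conceal a large loss of potency.

The other serious possibility is that PRAME peptide is being cleaved from the trimer and presented on normal A2, either on your host cells (293T cells are A2-positive) or on the T cells themselves. Neither baseline control excludes this, because neither supplies the PRAME peptide. I wouldn't spend any more time on the DNA.

First, test wild-type and mutant trimers in an A2-negative host such as K562, over five or six threefold DNA dilutions with total DNA held constant. Plot TNF against surface BB7.2 staining, since equal DNA doesn't guarantee equal display. If the mutant goes silent while wild type still works, host A2 was responsible, and changing hosts or knocking it out solves the problem. Include a construct supplying the PRAME peptide without A2, ideally a secreted minigene, to check for presentation by the T cells. If that is silent and the mutant still stimulates, direct recognition is the likely answer.

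In that case, screen a small panel against the new clone. I'd start with V152E (mature heavy-chain numbering), which puts a charge at the edge of the peptide groove and can silence a TCR that tolerates the usual hotspot mutations. It may not work for every clone or peptide, so also try R65A, K66A and Q155A. Omit whichever you already have, and test the rest both singly and combined with your current substitution. Favour pairs that hit both helices. Keep a variant only if its surface staining is close to wild type and it stays silent at the highest expression you will use, ideally by CD107a and IFN-γ as well as TNF. Watch K66A particularly, because it can leave residual recognition and lower surface expression even with a tethered peptide.

The CD8-binding mutant D227K/T228A is an unreliable substitute, since strong clones can respond without CD8, and other A2 molecules on the same cell can supply the missing CD8 binding. Your expression-matched irrelevant-peptide trimer can serve as the negative meanwhile, and permanently if no mutant passes.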